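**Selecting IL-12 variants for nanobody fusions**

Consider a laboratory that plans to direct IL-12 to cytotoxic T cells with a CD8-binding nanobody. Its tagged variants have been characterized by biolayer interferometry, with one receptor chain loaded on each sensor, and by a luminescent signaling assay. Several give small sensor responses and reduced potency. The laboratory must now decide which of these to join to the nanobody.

Weak binding to an isolated receptor chain can coexist with strong binding to a cell, because the other chain may still capture the cytokine. A variant captured this way is already tethered, and a nanobody offers it little. Selection should therefore rest on whole-cell binding.

Before adding the nanobody, incubate cells expressing IL-12Rβ1 and IL-12Rβ2 with each variant at roughly 10 pM to 1 µM, ensuring that wild type saturates. Measure the tag by flow cytometry, correct for receptor-negative background, and confirm on activated T cells. Retain variants that bind very poorly but signal at high concentrations. The p40 interface is the best starting place, as it probably mediates capture.

Then determine rescue on CD8-positive reporters by dividing the EC50 of an irrelevant-nanobody fusion by that of the CD8-directed fusion. The gain should be absent without CD8 and diminish with free competing nanobody. This verification matters because the principle rests on a small number of PD-1-directed designs. It does not address protease-activated cytokines or delivery from neighboring cells.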